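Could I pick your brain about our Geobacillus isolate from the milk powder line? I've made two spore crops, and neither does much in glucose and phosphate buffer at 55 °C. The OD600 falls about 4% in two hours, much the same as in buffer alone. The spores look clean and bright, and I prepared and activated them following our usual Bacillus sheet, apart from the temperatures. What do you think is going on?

My best bet is that the spores are alive, but the preparation has left them unresponsive. I'd consider these causes in order:

1. They had both ethanol and heat. Does your sheet include an ethanol cleanup? Either treatment alone can activate Geobacillus, but ethanol followed by boiling can almost abolish germination in sugars, even with washes between. This may vary by isolate, so split a crop washed only in cold water into untreated, ethanol only (50%, one hour, 25 °C, then four washes), heat only and both. Other chemical cleanups could also affect both crops.
2. Activation was too mild. Water-washed Geobacillus often needs around 100 °C, so compare 0, 15 and 30 minutes, followed by cooling on ice.
3. They need another germinant. Try 10 mM L-valine or L-alanine, or 0.1% Casamino Acids, with and without glucose and 50 mM KCl.
4. The assay is too cool. Check the liquid's actual temperature, prewarm the buffer and try 60 to 65 °C.

The quickest test is to put the activation series, made from unheated stock, into buffer, glucose and tryptic soy broth. Check by phase contrast at 0, 30 and 60 minutes, since outgrowth can mask the OD fall, and recheck buffer and glucose at four hours. If ethanol-cleaned spores respond only when unheated, drop the heating. Darkening only in broth points to the germinant, while improvement with boiling points to activation.

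If nothing darkens, plate them and compare colonies with a chamber count. Good recovery means they are viable but slow, whereas very poor recovery suggests damage or deep dormancy, and I'd then make a fresh water-washed crop.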